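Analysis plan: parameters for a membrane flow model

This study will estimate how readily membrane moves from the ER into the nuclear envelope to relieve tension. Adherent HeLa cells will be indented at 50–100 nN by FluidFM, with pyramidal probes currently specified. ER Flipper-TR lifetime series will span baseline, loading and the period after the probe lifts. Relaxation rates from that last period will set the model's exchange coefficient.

The coefficient is meaningful only if the fitted frames represent relaxation. Under the specified conditions, lifetime rises above its indentation level just after withdrawal, at the envelope, ER and contact site. A model that only permits decay would absorb this increase into its rates. The probe specification will therefore change to a sharpened cylinder with a 1 µm aperture and a 50° bevel, which avoids the rise.

Hold duration and retraction speed will be constant. Lifetimes will be the long component of a two-exponential reconvolution, with the short component fixed per image. Before modelling, we will compute the earliest post-retraction value minus the final in-contact value for each cell and region, and assess it against variability and trend within the hold. No upward step exceeding these will be treated as relaxation.

Regions and probe shapes will not be pooled, because cylinders raise lifetime more at the contact site and less in the ER. They also deform nuclei more and puncture at lower force. We will estimate the coefficient from cylinder recordings alone and state that the membranes may have been breached.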